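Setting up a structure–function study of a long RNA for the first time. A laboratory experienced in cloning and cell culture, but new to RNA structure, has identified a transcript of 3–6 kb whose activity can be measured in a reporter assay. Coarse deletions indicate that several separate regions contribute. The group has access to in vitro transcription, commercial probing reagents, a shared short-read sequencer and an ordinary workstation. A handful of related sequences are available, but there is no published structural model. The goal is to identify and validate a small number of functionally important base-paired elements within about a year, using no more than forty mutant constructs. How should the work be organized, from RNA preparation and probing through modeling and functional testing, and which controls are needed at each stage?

I'd probe the whole transcript, shortlist about six helices, and test each by disruption and compensatory rescue. Allow three months for preparation and probing, one for modeling, five for mutants and three for follow-up.

First check that the reporter reliably resolves the changes you expect, using a cotransfected normalizer and an inactive deletion. Make full-length RNA with T7 polymerase, confirm its integrity on a denaturing gel, and fold it at 37 °C in HEPES with about 100 mM KCl and 5 mM magnesium. If it aggregates, purify it without denaturation.

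Use SHAPE-MaP, typically with 10 mM 1M7, and random-primed reverse transcription with SuperScript II in manganese buffer. Include a solvent-only control, two independent replicates and ideally a denatured control, aiming for 5,000 reads per nucleotide. Practice on an RNA of known structure first. Then probe in cells with NAI, 2A3 or DMS, using overlapping amplicons if the transcript is scarce, to see which structures persist.

ShapeMapper 2 and SuperFold with RNAstructure will run on your workstation. Start with a 600 nt pairing limit. Prioritize local helices in your functional regions with low reactivity, low Shannon entropy and high pairing probability in both replicates. Your few homologs can show conservation but probably won't establish covariation.

For contacts between those regions, fold the full sequence with no distance limit, both with and without SHAPE, because the restraints favor the dominant conformation and can hide transient or protein-dependent pairings. Rank shared, SHAPE-only and thermodynamics-only contacts separately by probability, and consider the best of each for your six, even if a strand is reactive or paired locally. How often the thermodynamics-only ones are real is uncertain, so let rescue decide.

Spend eighteen constructs on six sets, each comprising two single-side mutants and the compensatory double. Swap two to four pairs, preserve GC content and any coding sequence, and fold every design computationally before ordering. Run at least three independent transfections, measuring RNA abundance as well as activity. The convincing result is that both singles impair activity and the double restores it, even partly. Reserve twelve constructs for independent sets confirming the best hits, and ten for neutral controls and redesigns.

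Reprobe the key mutants, since failed rescue can mean misfolding or a sequence requirement. If no clear candidates emerge, tile steric-blocking antisense oligos across the functional regions to narrow the search without using constructs.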